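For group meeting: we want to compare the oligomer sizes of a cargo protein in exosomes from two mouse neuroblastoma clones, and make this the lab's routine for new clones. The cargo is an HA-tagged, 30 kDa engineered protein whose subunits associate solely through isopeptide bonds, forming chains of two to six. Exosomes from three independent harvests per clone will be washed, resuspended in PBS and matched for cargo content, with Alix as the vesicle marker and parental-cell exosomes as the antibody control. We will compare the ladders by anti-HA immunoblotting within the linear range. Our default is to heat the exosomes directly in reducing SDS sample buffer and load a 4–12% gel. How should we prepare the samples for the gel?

The comparison depends on the ladder reflecting the chains that were present in the vesicles. If the clones really differ, their band proportions should differ consistently across harvests. The question is whether preparation could produce that pattern from identical populations, or erase a real difference.

The obvious concern is that heat, SDS and reductant dismantle oligomers. That would matter for subunits held together noncovalently or by disulfides, but these associate solely through isopeptide bonds, which are amides and withstand ordinary sample heating. Denaturation should therefore preserve chain length while removing associations with other vesicle components. There is nothing for a crosslinker or native gel to rescue.

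The opposite concern is that chains could grow after lysis, when subunits from separate vesicles meet. Efficient isopeptide formation requires a folded protein, whether the reaction is autocatalytic or enzymatic. A mild detergent extraction would leave time for it, whereas direct heating in SDS opens the vesicles and unfolds their contents together. The default is well suited to preventing this, and PBS is compatible with the sample buffer.

Resolution also looks adequate. The monomer and chains should run at roughly 30 to 180 kDa, comfortably within the range of a 4–12% gel. Longer chains carry more HA tags and may transfer less efficiently, so band intensity is not a direct count of chains. However, those biases apply to the same species in both clones and should not create a difference between matched loads measured within the linear range.

Finally, an unrelated antibody-reactive protein could pose as a rung, but the parental exosomes would be expected to reveal it. Three independent harvests will show whether a difference between clones exceeds the variation between preparations.

None of these concerns warrants a change. I recommend proceeding with the default as the lab routine: heat the exosomes directly in reducing SDS sample buffer and load the 4–12% gel.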